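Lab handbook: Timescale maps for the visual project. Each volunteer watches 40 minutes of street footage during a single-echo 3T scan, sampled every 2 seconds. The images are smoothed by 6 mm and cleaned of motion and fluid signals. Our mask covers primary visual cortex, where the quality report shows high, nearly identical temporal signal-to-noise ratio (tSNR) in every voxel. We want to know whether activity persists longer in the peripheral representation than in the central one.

1. Read the quality report, because it decides the analysis. Near the sinuses, voxels with poor signal can carry slow noise that passes for long neural timescales. Maps there need tSNR regressed out and the remainder replicated, although labs differ on this effect and you should plot decay against tSNR if you ever work there. Our mask is far from the sinuses and has uniformly strong signal, so the standard analysis applies without adjustment.

2. Compute each voxel's autocorrelation to about 100 seconds. Go further if it is still falling, because the fit needs a flat tail.

3. Fit A(t) = a·exp(−bt) + c and record ln[a/(0.1 − c)]/b. This is the time to reach 0.1, which puts all voxels on one scale.

4. Flag fits with c ≥ 0.1, since they never cross. Try a second threshold so that the answer does not rest on one cutoff.

5. Take central and peripheral medians, which resist stray fits, and compare them within volunteers. Emphasize their order, because absolute durations vary between acquisitions.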